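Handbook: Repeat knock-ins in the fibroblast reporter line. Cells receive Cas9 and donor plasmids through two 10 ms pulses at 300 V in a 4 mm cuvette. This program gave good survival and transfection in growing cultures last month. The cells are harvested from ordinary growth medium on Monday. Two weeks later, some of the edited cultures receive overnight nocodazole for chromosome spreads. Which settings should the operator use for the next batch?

1. Check what the cells receive before pulsing. Overnight nocodazole beforehand can make a normal program kill most fibroblasts, and calls for starting near 250 V. Here the drug comes two weeks afterward, so it cannot affect pulse tolerance.
2. Use the established 300 V program. The cells are in the same state as those used to choose it, and lowering the voltage could sacrifice delivery for no reason.
3. Suspend about two million cells in 250 µl Opti-MEM with 20 µg of clean, concentrated plasmid, because DNA quality affects survival. Pulse and plate as usual.
4. Count live cells the next day and divide by the count in an equally seeded, unpulsed control. Reports on pulse tolerance differ among labs, so your own count is the best confirmation that the setting still suits the line.
5. Score editing after about ten days, and verify both junctions by PCR and sequencing, since resistant cells may lack the intended insert. Then prepare the spreads as scheduled.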